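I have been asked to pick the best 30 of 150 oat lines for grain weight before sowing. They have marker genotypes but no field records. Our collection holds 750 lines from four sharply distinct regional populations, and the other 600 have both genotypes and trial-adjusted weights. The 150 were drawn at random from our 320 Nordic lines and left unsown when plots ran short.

Most people would start with genomic BLUP, add a fixed population factor, and cross-validate at random. That can mislead when the candidates' whole population is absent from training, because fixed structure terms can then damage the ranking without random folds showing it. But 170 Nordic lines are in my training set, and the candidates are a random draw from the same population. Random folds match this job, and the factor should matter little. I will proceed as usual. Since findings on such corrections vary, I will check accuracy among the held-out Nordic lines.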